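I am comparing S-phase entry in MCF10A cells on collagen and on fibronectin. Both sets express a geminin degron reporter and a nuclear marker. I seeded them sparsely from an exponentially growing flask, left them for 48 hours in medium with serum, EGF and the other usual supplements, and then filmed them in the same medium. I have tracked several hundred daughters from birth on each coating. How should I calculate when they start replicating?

You can use the start of the reporter's rise directly. That landmark becomes misleading when MCF10A cells are returning from mitogen starvation, because their first detectable DNA synthesis follows it by about an hour. Your cells came from a growing culture and spent those 48 hours with serum and EGF. They are cycling, so APC/C-Cdh1 inactivation, which the rise reports, roughly coincides with the beginning of replication.

First, record the anaphase that produced each daughter. Next, fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of her sustained rise, and take t0 as entry. Use identical fitting settings on both coatings, since changing the detector can shift the calls. Look over a sample of fits to catch tracking errors.

Finally, subtract anaphase time from t0 without adding a delay. Compare the collagen and fibronectin distributions across independent replicates, and report the fraction of daughters that had not entered by the end of their tracks, so that slow cells are not silently dropped.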